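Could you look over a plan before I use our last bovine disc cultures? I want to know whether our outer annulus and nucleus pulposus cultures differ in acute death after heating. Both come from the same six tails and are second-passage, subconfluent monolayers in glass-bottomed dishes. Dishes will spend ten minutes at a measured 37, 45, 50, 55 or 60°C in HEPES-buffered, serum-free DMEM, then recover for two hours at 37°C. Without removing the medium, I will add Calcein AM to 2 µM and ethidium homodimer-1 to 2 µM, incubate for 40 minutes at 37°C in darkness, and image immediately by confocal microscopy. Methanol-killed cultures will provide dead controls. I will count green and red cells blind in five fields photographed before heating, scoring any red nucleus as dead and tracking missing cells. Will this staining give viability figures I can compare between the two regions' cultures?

Heated cells can round up and detach, and if your annulus and nucleus cultures grip glass differently, washing could make one look healthier simply by removing more of its dead. You add the dyes without removing the medium, though, and your earlier photographs will reveal cells that drift away regardless. In subconfluent monolayers you can follow individual cells, and little division or migration will occur in under three hours.

Could the dyes treat the two cultures differently? In intact disc, unequal penetration through the matrix would worry me, but your cells are directly exposed. There are no serum esterases to cleave the Calcein AM in the medium, and confocal sectioning limits background from unwashed dye. The cultures may differ in green brightness, and heat can weaken their own esterases, but you are counting cells, so moderate dimming matters little. Ethidium needs no enzyme to stain a nucleus, and your rule that any red nucleus is dead settles cells showing both colors. The methanol controls will show whether that signal is clear in your medium.

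Timing sets what the figures mean. You will image about two hours and forty minutes after heating, when some cells, particularly at 45 or 50°C, may have intact membranes yet be destined to die by the next day. The regions could therefore rank differently for eventual survival. But you asked about acute death, and early membrane failure, measured at the same interval in both cultures, is a reasonable measure of that. Matching tails and passage, with measured temperatures and a 37°C baseline, also keeps animal variation and handling from posing as a regional difference.

So yes, I would use the cultures as you have planned. When you compare regions within each tail, report missing cells alongside the green and red ones, since detachment alone does not prove death. I am fairly confident you will get comparable acute viability figures, though less sure that six tails will resolve a small difference.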